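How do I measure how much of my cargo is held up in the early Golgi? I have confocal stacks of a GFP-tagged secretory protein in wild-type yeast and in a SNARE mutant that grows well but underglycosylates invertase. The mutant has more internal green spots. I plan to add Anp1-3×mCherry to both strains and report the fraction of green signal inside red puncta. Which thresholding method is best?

Masking on Anp1 is customary, but your mutant may lose Anp1 from its cisternae, shrinking the mask and understating retained cargo. The tag may also be intolerable when glycosylation is already weak. Both problems affect Anp1 and Mnn9 in ecm9Δ, which grows normally.

Build the mask from a protein outside the impaired pathway, ideally one already tagged in your mutant. Yol107w, which accepts 3×EGFP in ecm9Δ, is a candidate. Its red fusion needs validating, so check overlap with Anp1 in wild type, and compare total and punctate signal between strains before measuring cargo.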